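Can a process speed up while its marker fades? Autophagy both generates and consumes the protein LC3-II. In cultured cells that are already recycling heavily, a stimulating drug can accelerate consumption enough to lower the marker, and blocking lysosomal digestion prevents the fall. A marker's level reveals production only when its losses are accounted for.

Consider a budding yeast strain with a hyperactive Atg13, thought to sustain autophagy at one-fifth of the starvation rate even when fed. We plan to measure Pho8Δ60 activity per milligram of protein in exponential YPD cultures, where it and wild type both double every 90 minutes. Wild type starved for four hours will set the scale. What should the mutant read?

Once again the measured substance is lost while it forms, and brisk loss keeps any pool small. Activated Pho8Δ60 takes the place of LC3-II, and growth that of digestion. In a simple model, signal above background equals flux × doubling time / ln 2, or about 2.2 hours of production. The mutant should therefore show only about a tenth of the starvation increase, which is easily overlooked. Because the enzyme is being diluted rather than destroyed, the step to block is division.

Expect little or no difference in YPD even if the mutant is active, with dilution the probable reason. Matched growth leaves the gap just as small, and the scarcely dividing control says nothing about sensitivity during growth. Before judging the allele, arrest both strains with 200 mM hydroxyurea, preferably including synthetic medium, and harvest at four and eight hours. TORC1, which suppresses autophagy, stays active, so wild type should hold steady while a constitutive mutant climbs.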